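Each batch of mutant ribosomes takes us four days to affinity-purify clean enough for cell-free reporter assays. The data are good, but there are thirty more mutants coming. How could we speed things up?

I'd stop purifying every mutant to that standard. Screen all thirty with a small parallel prep, and save the four-day version for the interesting few.

Grow 50 to 100 mL cultures, freeze the pellets as they're ready, and process eight to twelve together. Bind cleared lysate directly to affinity resin in spin columns or on magnetic beads, wash, elute, and exchange buffer in 100 kDa centrifugal filters. Skipping pelleting, gradients and overnight dialysis should bring it to a day or two per set. Reporter reactions need only tens of picomoles each. Make any capture protein and partner subunits in one big batch.

First, test the shortcut on tagged wild type, a weak mutant you've already measured and an untagged mock. If the ranking holds and the mock is dark, carry on. Otherwise, add a higher-salt wash or a sucrose cushion. Normalise by A260 and include wild type in every set.

If your mutations are in 16S and your readout allows it, orthogonal ribosomes with a matching reporter could remove purification altogether, letting you screen in cells or crude extracts. That costs some recloning, and expression or assembly defects will look like low activity. Before recloning, check that wild-type ribosomes ignore the reporter in your own assay, since a pair that's silent in one setup may leak in another and mask weak mutants. Mutants that support growth can instead go into an E. coli strain lacking chromosomal rrn operons, where ordinary pelleting gives a pure population. For mostly lethal mutants, I'd stay with the parallel affinity preps.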